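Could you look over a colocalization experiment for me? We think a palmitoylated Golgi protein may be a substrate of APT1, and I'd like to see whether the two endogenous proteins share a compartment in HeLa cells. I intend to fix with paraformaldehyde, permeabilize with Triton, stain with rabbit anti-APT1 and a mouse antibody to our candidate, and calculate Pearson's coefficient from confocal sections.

Compare Triton with antigen retrieval in control and APT1-knockdown cells first, as outcomes vary among labs. For retrieval, give fixed cells 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA (pH 9.0), then 5 minutes submerged at 95°C, before washing and blocking.

Triton staining can miss endogenous APT1, leaving you correlating background. Retrieval reveals mainly mitochondrial staining, whereas APT1's well-known Golgi and plasma membrane pattern comes from an mCitrine tag.

If only retrieval gives signal that knockdown removes, use it for your colocalization and include a mitochondrial marker.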